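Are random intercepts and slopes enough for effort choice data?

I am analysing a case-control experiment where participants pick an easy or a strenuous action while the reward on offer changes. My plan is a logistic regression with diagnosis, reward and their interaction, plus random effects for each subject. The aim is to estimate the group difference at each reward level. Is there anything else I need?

You also need a count, by diagnosis, of subjects who always picked the strenuous action. Gaussian random effects can misrepresent that cluster, and its share among cases can be roughly triple that among controls. The result can be an apparent patient advantage at small rewards, while a deficit at large rewards in the remaining patients goes unseen.

Show those counts, then run your regression with and without those subjects and present the estimates side by side. Dropping them lowers means by construction, so keep both. Not every sample shows this imbalance, so test yours with Fisher's exact test.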